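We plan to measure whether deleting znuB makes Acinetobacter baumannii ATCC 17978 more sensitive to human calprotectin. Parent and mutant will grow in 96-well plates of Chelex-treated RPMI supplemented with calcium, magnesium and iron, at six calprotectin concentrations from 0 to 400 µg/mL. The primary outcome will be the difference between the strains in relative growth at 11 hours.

The customary design keeps manganese and zinc both scarce, but in this medium the parent then grows poorly too, concealing the mutant's extra sensitivity. Our primary series will therefore contain 25 µM manganese and no added zinc. Because results differ between laboratories, wells with neither metal, 25 µM zinc alone, and both metals will test whether manganese opens a gap that zinc closes. After inspecting the raw curves, we will divide each reading by that of the same strain and medium without calprotectin, and compare the strains in the manganese-only series.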